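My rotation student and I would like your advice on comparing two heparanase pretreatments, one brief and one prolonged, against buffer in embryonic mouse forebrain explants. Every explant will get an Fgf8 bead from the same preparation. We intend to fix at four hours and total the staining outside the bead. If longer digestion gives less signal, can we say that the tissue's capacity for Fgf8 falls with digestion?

Those totals would not be enough, because digestion can alter the source too. Following heparanase in this tissue, bead signal is down by around half at four hours, though it stays level in untreated explants. Check each of your pretreatments separately.

Set up all three arms in parallel, with different explants for one, two and four hours. Put the sections through a common staining run and choose a single exposure at which no bead saturates. Have your student trace a thin band at each bead's outer edge and subtract background. Arms that differ by more than the explant-to-explant scatter have unequal sources at that time.

Plot staining against distance as well, since the early differences appear in the profile and totals can miss them. Expect heparanase to put the profile above control at one hour, below it at two and close to undetectable at four.

For any time with depleted beads, say so and explain that bead and tissue contributions cannot be told apart. Compare the tissue effects of your pretreatments wherever their bead readings coincide.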